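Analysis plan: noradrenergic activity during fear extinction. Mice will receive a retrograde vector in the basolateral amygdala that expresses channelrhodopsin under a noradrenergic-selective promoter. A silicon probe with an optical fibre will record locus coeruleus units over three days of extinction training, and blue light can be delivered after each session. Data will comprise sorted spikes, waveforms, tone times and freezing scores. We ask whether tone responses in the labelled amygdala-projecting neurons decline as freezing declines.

Unit identity will be decided by firing rate under sustained light. We will deliver fifteen 1 s pulses at about 20 mW, 20 s apart, fixing these settings after a pilot. A unit is tagged when counts consistently exceed those in the preceding second (paired permutation test, p < 0.01) and evoked waveforms match spontaneous ones. Unchanged or suppressed units are untagged where nearby responses confirm illumination. Only poor isolation, inconsistency or doubtful light delivery makes a unit ambiguous.

Latency, jitter and spike probability at 5, 20, 100 and 200 ms will be descriptive. They largely track photocurrent, which is small after retrograde labelling, so a conventional locking requirement would exclude roughly a third to a half of excited units and favour high expressers. Its protection against indirect excitation appears unnecessary, since noradrenergic activation tends to inhibit untransduced neighbours.

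That premise derives from young rat slices, and other laboratories report mixed results. We will therefore confirm confinement to dopamine β-hydroxylase-positive cells, illuminate opsin-free controls, and test a subset of slow responders by collision from the amygdala.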